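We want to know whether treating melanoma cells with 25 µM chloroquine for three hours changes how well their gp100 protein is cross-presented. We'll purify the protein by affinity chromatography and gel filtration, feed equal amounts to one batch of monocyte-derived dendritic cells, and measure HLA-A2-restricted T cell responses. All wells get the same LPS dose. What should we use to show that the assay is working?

Most people would use excess minimal peptide. Such a powerful input can keep output high despite weakened machinery, which matters when dendritic cells are treated with chloroquine. Their surface HLA-A2 can drop while the peptide response, probably saturated, stays normal, and processing wrongly takes all the blame.

For that to happen, the drug has to reach the presenting cells. You treat only the antigen's source, and purification removes the free drug. Both preparations then meet the same unexposed dendritic cells, so there is no chloroquine-induced loss for the control to hide.

Go ahead with ordinary minimal-peptide wells as your positive control and antigen-free wells for background, with the same LPS and washes throughout. If those behave, compare the two protein preparations directly.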